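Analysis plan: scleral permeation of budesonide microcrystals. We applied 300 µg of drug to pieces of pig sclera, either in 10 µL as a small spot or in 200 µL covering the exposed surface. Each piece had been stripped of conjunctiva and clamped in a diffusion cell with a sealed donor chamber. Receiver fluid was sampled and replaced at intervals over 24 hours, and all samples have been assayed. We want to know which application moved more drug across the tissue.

Compare cumulative receiver amounts as usual, correcting for drug withdrawn in sampling, and expect wider coverage to help. In a living eye, a large, dilute subconjunctival injection of slowly dissolving particles can deliver less than a compact one, possibly because of loss to conjunctival vessels or leakage through the needle track. These sealed cells have no conjunctiva, circulation or needle track, so those losses cannot occur. Report the ratio of geometric mean amounts at 24 hours with its confidence interval, and restrict the conclusion to isolated sclera.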